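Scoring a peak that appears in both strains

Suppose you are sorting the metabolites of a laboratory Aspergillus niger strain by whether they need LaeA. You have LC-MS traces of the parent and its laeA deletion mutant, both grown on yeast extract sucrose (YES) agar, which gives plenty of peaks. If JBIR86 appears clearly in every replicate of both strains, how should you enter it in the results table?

A peak that survives a deletion shows only that the regulator is dispensable for making it under that growth condition. In the N402 lineage, laeA mutants retain JBIR86, atromentin and asperrubrol on YES, yet make little or none on Czapek yeast autolysate (CYA) agar. The cause is unknown. More YES replicates will not expose those losses.

To settle the entry, grow both strains in triplicate on CYA and YES for seven days at 25 °C in darkness. Extract equal agar samples and calculate the mutant-to-parent peak ratio within each medium, first confirming that the parent makes the compound there. Liquid nitrate minimal medium is a useful addition for the wider survey, but it misses JBIR86.

Measure agar pH at harvest. If it differs between strains, repeat on buffered medium before claiming direct regulation. If your strain belongs to another lineage, keep both agars, since CYA may not be the revealing one.

For now, enter "still produced on YES" with its ratio, and give CYA a separate column.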